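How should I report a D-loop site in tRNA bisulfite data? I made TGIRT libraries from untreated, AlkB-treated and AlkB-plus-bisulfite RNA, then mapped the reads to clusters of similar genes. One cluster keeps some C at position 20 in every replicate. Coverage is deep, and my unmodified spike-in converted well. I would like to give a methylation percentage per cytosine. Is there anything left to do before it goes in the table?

First list the base that each expressed member encodes at position 20. If some have T, your signal may not come from cytosine. A modified uridine there, probably acp3U, survives AlkB and often reads as C after TGIRT. Depth, replicates and unmodified spike-ins cannot reveal this.

For a mixed position, C/(C+T) ≈ f·m + (1−f)·e, where f is the share of transcripts encoding C, m is their conversion-resistant fraction, and e is how often the U members read as C.

Sort the AlkB-only reads by differences elsewhere in the molecule, never by position 20 itself, and measure f and e. If the members are inseparable, look for AlkB-resistant mismatches in clusters with only U there.

Call m5C only if bisulfite reads independently assigned to C members retain C, or if retention clearly exceeds (1−f)·e. Dividing by f to get a percentage per cytosine would enlarge any artefact.

Otherwise, omit the site and describe it as likely misincorporation at a modified uridine. Even "modified cytosine" claims too much. Confirming acp3U would take an independent method such as mass spectrometry.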